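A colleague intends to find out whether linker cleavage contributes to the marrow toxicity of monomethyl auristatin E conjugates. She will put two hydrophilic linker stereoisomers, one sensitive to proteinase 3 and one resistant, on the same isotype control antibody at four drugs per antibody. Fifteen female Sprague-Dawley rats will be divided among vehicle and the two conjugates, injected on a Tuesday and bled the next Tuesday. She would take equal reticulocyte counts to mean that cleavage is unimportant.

The groups are well chosen, but the experiment ends three weeks too soon. Expect both conjugates to resemble vehicle on that second Tuesday. With four weekly injections, however, the sensitive linker causes marked marrow loss while the resistant one causes very little. Equal early counts therefore cannot support her conclusion.

She should keep five rats per group and give 10 mg/kg intravenously on four successive Tuesdays, which are days 1, 8, 15 and 22. Her planned bleed should come just before the day 8 dose. The decisive neutrophil and reticulocyte counts fall on days 23 and 29, and on the latter day she should collect sternum and femur to score myeloid and erythroid cellularity.

To tie the outcome to cleavage, she should verify beforehand that protease cuts the two conjugates differently and that they bind plasma similarly. During the study she should confirm comparable antibody exposure and measure free drug, which should be higher with the sensitive linker.

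I recommend approving the plan once it is extended to four doses and a day 29 necropsy.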